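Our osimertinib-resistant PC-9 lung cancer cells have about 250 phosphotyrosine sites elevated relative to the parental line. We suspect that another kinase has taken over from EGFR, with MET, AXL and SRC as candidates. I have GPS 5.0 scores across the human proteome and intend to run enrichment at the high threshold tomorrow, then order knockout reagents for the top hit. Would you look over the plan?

Hold the order until you know whether those candidates have different predicted substrates. For GPS 5.0 tyrosine kinases, the high threshold produces more overlap than the low one, and it connects distant families. Your winner could owe its rank to sites that many kinases share.

Tomorrow, filter to known phosphotyrosines and generate lists at 15%, 9% and 4% false-positive rates. Divide intersection size by union size for every tyrosine kinase pair, flagging values around 0.5 or above. Run enrichment at the setting with the fewest flagged kinases and reasonable coverage of your sites. Expect that to be 15%, but let the measurement decide.

Next, see whether sites recorded in more databases collect more kinases at 4%. Top scores piling onto well-studied sites is a plausible, unconfirmed reason for the overlap. Recalculating without the most connected sites will test for a common core.

If your candidates remain flagged with one another, treat them as one hit and test each experimentally. Any other predictor or kinase class will need its own cutoff assessment.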